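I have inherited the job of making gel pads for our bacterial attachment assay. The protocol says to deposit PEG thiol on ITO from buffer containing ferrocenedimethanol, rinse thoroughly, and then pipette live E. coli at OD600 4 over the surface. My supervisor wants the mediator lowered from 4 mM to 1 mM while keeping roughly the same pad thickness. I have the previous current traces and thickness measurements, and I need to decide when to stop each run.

Would matching charge mislead me here? It can when bacteria share the deposition bath, where they probably consume oxidized mediator and leave little gel below about 2 mM. But mine arrive after the gel has formed and been rinsed, so they cannot compete during crosslinking. I have no reason to impose that threshold. I will integrate the old traces to get Q = ∫I dt, keep the same area and potential, and run longer at 1 mM to reach that charge. A routine thickness measurement will tell me whether the time needs trimming.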